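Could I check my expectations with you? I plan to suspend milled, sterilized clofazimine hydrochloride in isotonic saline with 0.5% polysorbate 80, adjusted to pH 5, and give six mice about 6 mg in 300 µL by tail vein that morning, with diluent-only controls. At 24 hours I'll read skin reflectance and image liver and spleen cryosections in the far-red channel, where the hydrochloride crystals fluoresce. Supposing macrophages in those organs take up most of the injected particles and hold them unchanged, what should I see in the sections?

Your readout depends on the crystals still being hydrochloride when injected, so the diluent deserves a look. Clofazimine is a weak base, and its salt can convert to free base as pH rises. At pH 5, though, protonation is still favoured, and the roughly 150 mM chloride in saline strongly suppresses dissolution of the salt. Both protect it over a morning.

Polysorbate could draw neutral drug into micelles, but each dose contains only 1.5 mg of surfactant against 6 mg of drug. Micelles carry a small fraction of their own weight, so I would roughly estimate a loss of a few percent at most. Most of the solid would have to convert to erase your signal.

Section handling could also remove drug, since alcohols and xylene extract clofazimine. Freezing and cryosectioning avoid those solvents, so the crystals should survive if you image promptly in an aqueous mount.

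You should see bright, punctate or clustered far-red fluorescence in both organs, with little in the diluent controls. In liver, it should be scattered along the sinusoids in Kupffer cells, with hepatocytes largely dark. In spleen, it should lie mainly in the marginal zone and red pulp, outlining relatively dark white pulp. The spots should coincide with dark red particles in brightfield and resemble your milled material, since the long inclusions seen with oral dosing take weeks to develop. With most of the drug held there, skin reflectance should stay close to control values.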